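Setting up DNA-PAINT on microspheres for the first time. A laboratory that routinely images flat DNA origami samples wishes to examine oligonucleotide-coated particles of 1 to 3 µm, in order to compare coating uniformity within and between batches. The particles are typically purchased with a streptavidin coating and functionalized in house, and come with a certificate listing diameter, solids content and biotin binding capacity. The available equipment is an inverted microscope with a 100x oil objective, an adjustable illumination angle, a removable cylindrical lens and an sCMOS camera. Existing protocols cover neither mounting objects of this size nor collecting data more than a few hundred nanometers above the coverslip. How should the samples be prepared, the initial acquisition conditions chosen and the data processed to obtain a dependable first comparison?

Start with 2D imaging at the bead equator, with the cylindrical lens removed, and compare binding rates per bead. This is more dependable than 3D reconstruction because the beads distort the light passing through them.

Coat a flow channel with 1 mg/mL biotinylated BSA, let dilute beads settle for 20 to 30 minutes, and rinse gently. If saturated beads will not stick, use poly-L-lysine. Add gold fiducials and seal the channel. Include beads without docking strands to measure nonspecific binding and autofluorescence, which can be severe in magnetic particles.

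Use inclined (HILO) illumination, your usual buffer and 100 to 200 ms exposures. Begin near 500 pM imager and dilute if spots overlap. The certified biotin capacity gives only an upper limit: with docking strands hybridized to a saturated biotinylated linker, a 1 µm bead may offer only hundreds of accessible sites, so a concentration chosen from the certificate could give almost no events. Larger beads or other coatings may need 10 to 50 pM. Adjust until spots are separate on the densest batch, then fix all settings and record for about 30 minutes per field.

In Picasso or similar software, localize, correct drift, link consecutive detections into events and fit a circle to each isolated bead. Compare background-subtracted events per minute per unit circumference among equally sized beads, using at least 30 per batch and a reference batch each session. Variation between beads or angular sectors is meaningful only beyond counting noise, about 10% for 100 events. Flow cytometry provides a quick independent check of the spread.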